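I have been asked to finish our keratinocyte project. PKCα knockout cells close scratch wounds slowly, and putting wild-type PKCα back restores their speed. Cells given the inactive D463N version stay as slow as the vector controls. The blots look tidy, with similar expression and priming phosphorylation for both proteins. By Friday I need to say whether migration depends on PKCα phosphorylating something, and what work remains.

What else has D463N lost? My blots cannot tell me. It is primed, yet binds ATP over a thousand times more weakly than wild type and is regulated differently. D463H is just as inactive, loses only about a hundredfold in affinity, and tends to mimic or exaggerate wild type. Above all, then, I need scratches with both mutants, wild type and vector at matched protein levels.

I will also titrate ATP and ADP against purified protein and estimate occupancy as [ATP]/([ATP] + Kd), though occupancy is an unproven explanation for the difference. The cell evidence comes largely from one glioma line and other labs' results are mixed, so I must check our keratinocytes. I will follow dephosphorylation, degradation and partitioning in 1% Triton X-100 after 0, 4 and 24 hours of 500 nM PMA, trusting most whichever mutant tracks wild type.

If either rescues, catalysis is dispensable here, although I should test D463H for overshoot at endogenous levels in case it bypasses the usual requirement. If both fail despite one being normally regulated, I will seek confirmation by acute inhibition. On Friday I can only report that D463N did not rescue.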